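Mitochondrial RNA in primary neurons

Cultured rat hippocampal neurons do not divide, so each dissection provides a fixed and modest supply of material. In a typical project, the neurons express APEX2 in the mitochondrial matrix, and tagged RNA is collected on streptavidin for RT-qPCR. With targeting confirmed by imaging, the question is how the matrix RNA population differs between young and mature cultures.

Where cell number cannot be raised, recovery per cell must be. The standard 0.5 mM of probe gives away RNA yield, and increasing biotin-phenol tenfold buys it back at the cost of spatial accuracy. Biotin-aniline at 5 mM provides more RNA without that evident penalty.

Cultures receive this probe for 30 minutes at 37°C and then 1 mM hydrogen peroxide for 10 seconds. Three rinses with 10 mM ascorbate, 10 mM azide and 5 mM Trolox precede immediate extraction, DNase digestion and capture.

These conditions, and the probe's low toxicity, are established in HEK293T cells. Neurons therefore need a probe-only viability check and a comparison of 0.5 with 5 mM. For equal cDNA fractions, percent recovery is 100 × k × 2^(Ct_input − Ct_enriched). Here k = a/(b × f), where a is the input mass reverse transcribed, b is the mass entering the pulldown, and f is the eluate fraction reverse transcribed. The larger dose is justified when mitochondrial recovery grows and its ratio to recovery of a nuclear RNA, such as Malat1, is preserved.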